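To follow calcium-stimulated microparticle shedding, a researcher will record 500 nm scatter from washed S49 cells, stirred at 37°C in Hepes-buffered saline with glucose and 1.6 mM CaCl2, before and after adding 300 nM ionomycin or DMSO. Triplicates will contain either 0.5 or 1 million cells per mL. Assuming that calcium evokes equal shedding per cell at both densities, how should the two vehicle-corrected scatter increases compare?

If each cell sheds equally, I expect twice as many cells to release twice as many particles per mL. With similar particle sizes, the added scatter should follow that number, while subtracting the baseline and DMSO response removes the starting cell signal and the effects of solvent and stirring.

Could ionomycin contribute simply by entering membranes? At 300 nM it amounts to about 0.2 micrograms per mL, far too little to scatter appreciably beside the cells, and it has essentially no absorbance at 500 nm. DMSO would not control for direct membrane disturbance, but that disturbance would have to rival calcium-driven shedding to spoil the comparison. I think that unlikely at this ordinary ionophore dose. Each molecule ferries calcium repeatedly, and 1.6 mM outside provides a strong trigger for lipid scrambling and cytoskeletal cleavage, whereas insertion alone has no such amplification.

I also wonder whether the denser suspension attenuates or rescatters enough light to flatten the response. These cells scatter mostly through small forward angles, so much of that light still illuminates the sample. At up to a million cells per mL in an ordinary cuvette, I would expect modest compression at most, well short of erasing a twofold difference.

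I therefore expect the vehicle-corrected increase at 1 million cells per mL to be about twice that at 0.5 million. Expressed per cell, the two responses should be about equal.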